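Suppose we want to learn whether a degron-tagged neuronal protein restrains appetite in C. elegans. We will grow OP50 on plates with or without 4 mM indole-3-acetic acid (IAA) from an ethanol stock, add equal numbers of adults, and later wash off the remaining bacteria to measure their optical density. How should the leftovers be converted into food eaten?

Leftovers equal bacteria seeded, plus net growth, minus consumption. With identical seeding, a difference in leftovers measures appetite only if we assume equal growth.

That assumption is unsafe. Near 4 mM, ethanol-dissolved IAA or naphthaleneacetic acid supports poorer lawns than the latter's potassium salt, K-NAA, dissolved in water. Missing growth would count as eating, so estimate growth on worm-free plates.

Changing auxin can also change the phenotype, with neither consistently preferable. Therefore start at 1 mM K-NAA, and pilot it against IAA with solvent-matched and untagged controls before concluding that appetite is unaffected.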